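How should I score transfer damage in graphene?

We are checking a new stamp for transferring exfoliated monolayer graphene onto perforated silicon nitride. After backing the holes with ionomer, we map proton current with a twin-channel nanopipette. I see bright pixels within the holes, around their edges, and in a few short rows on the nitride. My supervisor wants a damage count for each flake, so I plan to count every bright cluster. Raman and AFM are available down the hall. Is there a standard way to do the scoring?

Match the clusters to the shape of the sheet before counting them, because intact graphene can give hotspots. Wrinkles and strained rims appear to make proton crossing easier. A wrinkle on the nitride also leaves a tunnel beneath the sheet, and if that reaches an ionomer-backed hole, it may carry protons there with nothing broken. Your rows could be such tunnels.

This supported conduction has been seen only occasionally, in monolayer hBN, and the water thought to carry it is inferred. For graphene, treat it as a possibility to test:

1. Use Raman to confirm the layer count and check that the D peak is absent. A D peak points to defects, although its absence cannot exclude an isolated pinhole.
2. Take AFM height and adhesion images with the ionomer already applied, as coating adds wrinkles. Find ridges a few nanometres tall and tens of nanometres across, and follow them to their ends. The hole feeding a row may be outside your current map.
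3. Keep only settled currents, such as the last 100 ms of a 500 ms landing. Compare the current between the pipette channels at bright and dark pixels to rule out wetting differences.
4. Set the baseline on flat, supported graphene away from ridges and rims. Including the rows would inflate it.
5. Superimpose current and height. A row about one meniscus wide that tracks a ridge to a hole supports transport along the wrinkle.
6. Make log-current histograms for five classes: flat support, supported wrinkles, suspended wrinkles, rims and featureless suspended graphene.
7. Run bare ionomer, which should give far larger currents, and thick hBN, which should give none.

List activity associated with wrinkles and rims separately. Investigate supported spots with no connection to a hole, and any spots approaching the bare ionomer current. Count those against the stamp when the follow-up confirms damage.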